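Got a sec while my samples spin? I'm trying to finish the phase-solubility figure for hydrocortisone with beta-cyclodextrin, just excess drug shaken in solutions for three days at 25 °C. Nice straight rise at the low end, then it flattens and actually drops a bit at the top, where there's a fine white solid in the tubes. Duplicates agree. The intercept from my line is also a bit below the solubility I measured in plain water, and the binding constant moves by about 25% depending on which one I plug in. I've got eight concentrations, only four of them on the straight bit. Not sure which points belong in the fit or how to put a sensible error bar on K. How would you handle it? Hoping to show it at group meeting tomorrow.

Fit only the four points on the straight rise. Your curve looks like a classic Bs-type diagram, well known for hydrocortisone with beta-cyclodextrin: the complex reaches its own solubility limit and precipitates, which would explain the white solid.

1. Plot all eight concentrations with both duplicates, using open symbols for the excluded points and drawing the line only through the fitted range. Check that the fourth point isn't already bending by refitting without it.

2. Calculate K = slope / [S0 × (1 − slope)], with both axes in molar units. Use your measured water solubility as S0, which should be around 0.8 to 1 mM. The intercept is an extrapolation, and small slope errors move it considerably.

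3. Check whether the intercept's 95% confidence interval covers the measured S0. If so, there's no clear discrepancy. If it doesn't, and S0 is itself precise, look for curvature or for fine particles inflating the water value.

4. Propagate the slope and S0 errors. The relative standard error of K is the square root of [SE(slope) / (slope × (1 − slope))]² + [SE(S0) / S0]². Fit all eight values if the duplicates were separate tubes, or the four means if they were repeat readings. For an approximate, conservative 95% interval, multiply by 2.45 or 4.30 respectively, though a poorly replicated S0 may warrant more.

5. Quote K to two significant figures as an apparent 1:1 constant, and give the intercept-based value separately. That 25% shift may well exceed the fitting error, so it deserves to be visible.

For tomorrow, you could say: "Bs-type behaviour, with apparent K from the initial linear region and measured S0; the precipitate is presumed to be complex."

Keep the solid from the top tubes, since DSC or powder diffraction can confirm that. Afterwards, three or four more low concentrations and triplicate water samples will tighten K more than anything else.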